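A hurried reader, seeing more MPP8 protein on a stretch of DNA, would infer more of HUSH, the silencing complex that it usually marks. But MPP8 has other partners, and its signal can rise while HUSH is lost. Whenever a label has several owners, a change in it cannot identify which one responded.

**Worked case**

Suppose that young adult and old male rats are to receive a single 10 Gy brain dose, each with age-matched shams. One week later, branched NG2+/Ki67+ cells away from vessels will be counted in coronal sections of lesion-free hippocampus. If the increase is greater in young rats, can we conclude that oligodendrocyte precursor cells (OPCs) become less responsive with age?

The design gives one marker authority over identity across several tissue states, although its owners may differ among them. NG2 stands for OPCs as MPP8 stands for HUSH, and its other owners include microglia. These tend to inflate the response, so an age difference could be theirs.

Dividing microglia can label for NG2 and retain their branches in intact brain, and in young adults they increase about eightfold at this point. The conclusion must wait until they are excluded. Stain Ki67, NG2 and the microglial marker Iba1 together in all four groups, and assess labeling around each nucleus at 0.5 µm confocal steps. Tally Iba1+ cells separately, then compare ages using dividing, nonvascular NG2+/Iba1− cells per cubic millimeter.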